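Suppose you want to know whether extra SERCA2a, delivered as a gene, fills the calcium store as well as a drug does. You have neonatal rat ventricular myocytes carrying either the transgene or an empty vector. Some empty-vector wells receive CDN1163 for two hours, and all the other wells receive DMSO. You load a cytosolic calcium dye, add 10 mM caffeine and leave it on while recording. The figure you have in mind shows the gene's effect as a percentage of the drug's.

The thing to notice is that CDN1163 sits in your denominator. In HL-1 cells, two hours with it raises the caffeine peak but also stretches half-decay, with increasing dose, from a few seconds to most of a minute. Other SERCA activators can raise the peak without doing so. Because caffeine holds RyR2 open, decay mainly reports Na⁺/Ca²⁺ exchange, so the drug may be slowing the exchanger, although that is unproven. Lingering calcium inflates the area and possibly the peak, which could make your gene look unfairly weak.

Instead, take ΔF as peak minus baseline and report 100 × ΔF / mean ΔF of the same plate's empty-vector DMSO wells. Record for two to three minutes, and in every well, time the fall from the peak to baseline + ΔF/2. Flag times above roughly twice the control value, treating that cutoff as provisional. A taller peak with normal decay supports a fuller store.

Does the slowing occur in rat myocytes? The evidence is too narrow to assume so, but your own half-decay times will tell you.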